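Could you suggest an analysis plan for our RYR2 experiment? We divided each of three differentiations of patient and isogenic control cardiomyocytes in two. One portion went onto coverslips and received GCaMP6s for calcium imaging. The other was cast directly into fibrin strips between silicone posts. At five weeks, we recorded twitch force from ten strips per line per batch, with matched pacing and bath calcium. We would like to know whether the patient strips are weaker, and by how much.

Compare the strips directly by fitting log force against genotype, accounting for batch, and report the patient-to-control ratio with its confidence interval. Show the absolute forces alongside it.

I would ask for extra arms if the strips themselves expressed GCaMP. Sustained Ca²⁺ buffering can partly treat a mutant while impairing its control, shrinking the deficit even when expression is matched. Your sensor went only into the coverslip cells, so it cannot have affected the strips. You already have the sensor-free force comparison you need, and the ordinary analysis answers your question.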